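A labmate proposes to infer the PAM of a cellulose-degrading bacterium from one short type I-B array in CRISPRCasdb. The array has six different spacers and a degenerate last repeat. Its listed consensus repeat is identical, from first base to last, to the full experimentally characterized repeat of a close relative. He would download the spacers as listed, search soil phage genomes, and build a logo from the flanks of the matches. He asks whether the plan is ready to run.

The reviewer finds it ready. The concern with automatically annotated spacers arises when the repeat has been cut short, so that its missing bases sit at one end of every spacer. CRISPRCasdb does this, by about eight bases, in a cluster of short type I-B arrays in Leptospira interrogans serovar Lai. Queries carrying such a block can fail full-length matching, and their target flanks can miss the PAM.

Here, however, the listed repeat already covers the whole of a characterized repeat. There is no missing piece for the spacers to carry. Neither the array's small size nor its worn final repeat changes that. The same database correctly delimits the short type I-B array of serovar Copenhageni, which also ends in a degenerate repeat. Trimming these six spacers would discard real sequence and move the flanks away from their proper positions.

The work can follow the ordinary steps.

1. Download the six spacers with their database coordinates.
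2. Orient them all to agree with the relative's characterized repeat, since an annotated direction can be reversed.
3. Search both strands of the phage genomes with settings suited to short queries, using a mismatch limit chosen beforehand.
4. Exclude matches lying within CRISPR arrays, and collapse duplicate targets so that a frequently sequenced phage does not dominate.
5. Turn each target to face the same way as its spacer, and extract ten bases on either side of the positions corresponding to the spacer's ends.
6. Draw separate logos for the two sides, and report how many distinct spacers and targets support each.

Six spacers may yield few targets, which would limit the strength of the motif without casting doubt on the boundaries. He should run the search with the spacers exactly as the database gives them.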